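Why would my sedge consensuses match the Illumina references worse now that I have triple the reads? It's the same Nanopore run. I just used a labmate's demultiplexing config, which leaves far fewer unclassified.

Most likely the new config is too permissive and is putting reads in the wrong samples. Unclassified reads tend to have noisy, partial or conflicting barcodes, so recovering them adds both errors and other samples' DNA. Even well-separated tags get confused, because indels and chance matches in flanking sequence can make one resemble another. Related sedges are similar enough to cluster together and give a blended consensus, so the wrong reads aren't reliably outvoted.

I'd go back to your original config, then compare the two files for these differences, likeliest first:

- Barcode matching may be looser, allowing more edits or accepting one end where you required both. Restore the stricter thresholds. For 15-base tags on noisy R9 reads, start at two edits, try three only for samples short of reads, and avoid four. The safe limit may differ with other tags or newer chemistry, so check it as below. Requiring both ends is especially important if samples share individual tags and only the pair is unique.
- Quality or length filters may have been relaxed, letting in poor reads, fragments and chimeras. Filter to around the expected amplicon length and at least Q10, or nearer Q15 if you have reads to spare.
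- Trimming may be off or set for another kit, leaving barcodes and primers on the consensus. Correct the kit and primer settings and trim again.

The quickest test is to take two or three of the worst samples, pull out only the newly assigned reads, and map them to all your Illumina references. Reads that match another sample better indicate misassignment, especially if the consensus errors are that sample's bases. Scattered errors point to read quality, and differences confined to the ends point to trimming. Also demultiplex at several thresholds, and stay below the one where the share of reads in blanks and unused barcode combinations jumps.

If the added reads look clean, subsample both sets to the same depth, say 300 reads, and rebuild with identical settings. Check that you are comparing the same cluster too, since extra depth can bring out a minor ITS copy or a contaminant.

Treat 30 filtered reads per sample as a minimum and aim for 100 or more. Gains usually level off by a few hundred, which you can check by subsampling a well-covered sample. If any samples are short of reads under the strict settings, rebasecalling with the super accuracy model is a safer way to recover some. Resequence any that still fall short.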